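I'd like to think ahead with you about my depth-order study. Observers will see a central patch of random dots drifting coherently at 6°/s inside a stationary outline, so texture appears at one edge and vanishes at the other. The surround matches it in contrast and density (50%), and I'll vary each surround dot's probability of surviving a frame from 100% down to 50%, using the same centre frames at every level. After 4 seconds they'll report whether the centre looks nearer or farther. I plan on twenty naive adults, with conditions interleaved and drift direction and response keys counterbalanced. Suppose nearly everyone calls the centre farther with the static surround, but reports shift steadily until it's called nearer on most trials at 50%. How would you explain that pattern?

I'd take it to mean that appearing and vanishing texture doesn't fix depth order by itself. It signals "behind" when the neighbouring region makes a convincing occluder, and your manipulation gradually takes that occluder away.

With static dots, the surround looks like a solid sheet. The simplest account of the centre is then a second surface sliding beneath it, seen through a window, so the surround owns the border and people say farther. At 50% survival, a dot lasts only about two frames on average, and the surround becomes a shimmer with little to hold it together as a surface. Now the small, enclosed, coherently moving patch is the better candidate for an object. It takes over the border and looks nearer. Its disappearing dots could even be seen as turning out of view, as on a rotating drum.

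Could the flicker simply be damaging the motion and edge information in the centre? That would require it to alter or overwrite those dots, but you're using the same centre frames throughout, so every displacement, appearance and disappearance is still there. Besides, losing the cue should leave people guessing, whereas yours cross over to a consistent opposite answer. Interleaving and counterbalancing also make a drifting criterion or key preference a poor explanation.

So the steady shift reflects the visual system weighing the same central evidence against its context, with the surround's stability helping decide which surface is in front.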